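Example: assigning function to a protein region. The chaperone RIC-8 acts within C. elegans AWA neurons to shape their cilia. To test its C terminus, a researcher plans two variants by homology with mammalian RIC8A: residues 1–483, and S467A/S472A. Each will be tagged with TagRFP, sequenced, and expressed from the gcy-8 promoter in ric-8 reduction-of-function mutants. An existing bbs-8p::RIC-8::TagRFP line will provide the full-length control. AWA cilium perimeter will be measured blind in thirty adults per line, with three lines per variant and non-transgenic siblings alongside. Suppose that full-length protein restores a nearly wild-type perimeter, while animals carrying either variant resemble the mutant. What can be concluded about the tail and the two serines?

Nothing can be concluded about either the tail or the serines, because the variants were expressed in the wrong neurons. The gcy-8 promoter is specific to the AFD thermosensory neurons and does not drive expression in AWA. Since RIC-8 acts within AWA to shape its cilia, even fully functional protein made from this promoter would be expected to leave the mutant phenotype unchanged.

The full-length control rescues because bbs-8 is expressed broadly in ciliated neurons, including AWA. The comparison therefore changes both the protein and the cell that makes it, and the promoter difference alone predicts the whole result. Sequencing, blind scoring and three lines per variant cannot help, since every variant line shares the same fault. Looking at the TagRFP should reveal it, with fluorescence in AFD and none in AWA.

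The researcher should rebuild both variants under the bbs-8 promoter to match the control, or express all three proteins from an AWA promoter such as gpa-4Δ6. TagRFP should then be checked for comparable levels in AWA before cilia are scored. If full-length protein rescues and a similarly expressed 1–483 variant does not, the tail is needed for this function. Failure of S467A/S472A under the same conditions would show that one or both serines matter, although it would not by itself establish that they are phosphorylated.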